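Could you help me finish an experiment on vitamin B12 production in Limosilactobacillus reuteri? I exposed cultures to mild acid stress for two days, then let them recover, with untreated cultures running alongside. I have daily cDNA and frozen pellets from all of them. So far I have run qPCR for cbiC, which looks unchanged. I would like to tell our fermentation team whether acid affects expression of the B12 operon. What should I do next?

Each qPCR signal reflects how fast one stretch of RNA is made and destroyed, and stress can shift that balance differently along an operon. Your flat result therefore describes cbiC alone. Its neighbors could be rising or falling.

List the cluster's genes and assay each in your saved cDNA, through stress and recovery. Plot separate fold changes with confidence intervals beside B12 per cell from the pellets. If genes disagree, report them individually, noting which follow B12. Tell the team "no effect" only if every gene's interval rules out a change that matters.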